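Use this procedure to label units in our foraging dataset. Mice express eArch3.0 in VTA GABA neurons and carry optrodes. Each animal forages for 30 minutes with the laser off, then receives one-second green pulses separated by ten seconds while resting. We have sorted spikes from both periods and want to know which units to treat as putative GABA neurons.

1. **Confirm the light schedule.** Minutes of continuous light can let these cells escape eArch3.0 inhibition, and eNpHR3.0 is preferred for that purpose. Here the half hour of foraging is unlit and each pulse lasts one second. Arch is suitable, and no persistence test is needed.

2. **Count spikes during each pulse and the second before it.** Adjacent windows keep behavioral state comparable. Calculate the mean light-off count minus the mean light-on count.

3. **Shuffle the on and off labels many times.** Recalculate the difference each time to learn what chance alone produces.

4. **Accept units whose real decrease exceeds 95% of the shuffled differences.** Responsiveness is all that this job requires.

5. **Look at each accepted unit's pulse-aligned raster.** Labs have had mixed results with these opsins, so check for a prompt, repeatable drop in your own recordings. Keep the label "putative," because light can also affect cells indirectly.

6. **Apply the labels to the foraging data.** Check that waveforms match across both periods, then analyze firing as usual.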